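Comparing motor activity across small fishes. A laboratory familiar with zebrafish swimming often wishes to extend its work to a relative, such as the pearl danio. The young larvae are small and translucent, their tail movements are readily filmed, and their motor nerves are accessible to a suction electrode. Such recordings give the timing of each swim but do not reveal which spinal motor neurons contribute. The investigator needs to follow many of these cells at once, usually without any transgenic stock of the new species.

Remove the skin alone, and soak the intact muscle in an AM calcium indicator for one full hour. In zebrafish aged 4–6 days, this can be expected to fill upward of four fifths of local motor neurons, with around a twentieth of labeled cells off target and little sensory labeling. These estimates rest on sparse evidence from a proxy dye, and any other species, dye or age needs fresh validation.

Dissecting down to the nerves or cord is unnecessary and may be harmful. Peripheral motor axons are the presumed entry route, so cutting them threatens both loading and nerve recording. An uncovered cord may admit dye to interneurons, while a brief incubation may leave cell bodies too faint. None of these risks has been quantified.

Prepare a stock from 50 µg of Calcium Green-1 AM and 20 µL of Pluronic F-127:DMSO (1:4). A 1:50 dilution in Ringer's solution gives 50 µg/mL. With the larva anesthetized in 0.02% tricaine, strip the skin from each side of the midbody. Incubate for the hour away from light, wash thoroughly, immobilize with 0.1 mM α-bungarotoxin and remove the anesthetic.

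Place the electrode at an intermyotomal cleft and collect widefield images at about 20 Hz with a 20× or 40× dipping objective. After background subtraction, compute ΔF/F = (F − F0)/F0, where F0 is the mean of about ten frames at rest. A 10% rise is a starting criterion for activity, provided it clears the noise between swims. Some well-loaded cells will be silent in any episode.

Where a line with GFP motor neurons exists, repeat the loading with Rhod-2 AM, which is distinguishable from GFP but gives weak calcium signals. Score the share of GFP cells dyed and the share of dyed cells lacking GFP. Otherwise, describe the cells as putative motor neurons, because some interneurons also lie ventrally and fire during swimming.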